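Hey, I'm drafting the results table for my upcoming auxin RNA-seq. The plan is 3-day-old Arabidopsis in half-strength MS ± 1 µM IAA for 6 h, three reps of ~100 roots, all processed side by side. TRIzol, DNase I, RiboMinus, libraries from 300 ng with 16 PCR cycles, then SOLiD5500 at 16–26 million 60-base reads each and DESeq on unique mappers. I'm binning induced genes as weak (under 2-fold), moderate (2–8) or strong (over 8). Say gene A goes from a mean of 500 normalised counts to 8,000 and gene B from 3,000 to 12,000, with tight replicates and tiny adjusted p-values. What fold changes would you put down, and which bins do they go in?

The ratios are 8,000/500 for gene A and 12,000/3,000 for gene B. Whether they reflect the roots depends on what each transcript goes through between treatment and counting.

In the living root, auxin signalling starts within minutes, and feedback and secondary responses are under way by six hours. Harvest then brings lifting, cutting and a short wait, during which unstable auxin-induced messages could decay and wound transcripts rise. However, both groups are handled side by side, and auxin already in the tissue does not vanish on lifting. Either ratio would have to be off by twofold just to reach a bin boundary, which is unlikely with ordinary prompt freezing or lysis.

Once in TRIzol, the transcript is no longer being regulated. It then passes through rRNA depletion, library construction, 16 PCR cycles and mapping, each of which favours some sequences over others. Yet gene A has the same length, GC content and mappability in both conditions, so these efficiencies largely cancel when it is compared with itself, and the same holds for B. Amplification can add noise for scarce molecules, but 300 ng of input, counts in the hundreds to thousands and tight replicates give little sign of that. Nor do 12,000 reads approach any counting ceiling in libraries of this size. Reversing the ranking would take a treatment-specific bias differing more than fourfold between the genes, and nothing here suggests one.

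Gene A should be entered as 16-fold induced (log2 fold change 4), in the strong bin, and gene B as 4-fold induced (log2 fold change 2), in the moderate bin. B gains more counts, but the bins depend on the ratio. Both values describe relative transcript abundance in whole roots after six hours of 1 µM IAA.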